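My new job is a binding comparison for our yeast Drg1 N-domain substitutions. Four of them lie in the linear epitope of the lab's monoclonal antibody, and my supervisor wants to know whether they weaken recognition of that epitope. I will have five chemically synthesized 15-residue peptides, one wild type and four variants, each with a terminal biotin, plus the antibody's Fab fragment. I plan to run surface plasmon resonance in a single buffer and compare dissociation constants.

Drg1 variants and binding curves make me think about how the material is prepared. For the purified ATPase, including ADP during purification changes which variants bind substrate, even with ATP in the assay. That kind of comparison calls for making every protein both with and without ADP.

My Drg1 material, though, consists of short synthetic peptides. They have no nucleotide pocket, no ATPase fold to lose, and no ADP-containing purification from which anything could carry over. The Fab is the same reagent in every run. One buffer and a direct comparison are right for this job.

First, I will dissolve the peptides and dilute them into HEPES-buffered saline with a little surfactant, which will also be my running buffer.

Second, I will capture each on its own streptavidin surface at a low, similar density, leaving a reference channel without peptide. Low loading helps keep mass transport from distorting the rates.

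Third, I will measure the Fab concentration and make a dilution series spanning roughly a tenth to ten times the expected dissociation constant. I will inject it over each peptide with the usual buffer blanks, allow enough time to see dissociation, and return the surface to baseline between cycles.

Fourth, I will subtract the reference and blank responses and fit a one-to-one model, which suits a monovalent Fab. The dissociation constant is the off-rate divided by the on-rate. For any peptide that exchanges too quickly for a kinetic fit, I will use the equilibrium responses.

Finally, I will run the series three times and divide each variant's dissociation constant by the wild-type value. I will give my supervisor those four ratios with their uncertainties, and report the substitutions with ratios clearly above one as weakening recognition of the epitope.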